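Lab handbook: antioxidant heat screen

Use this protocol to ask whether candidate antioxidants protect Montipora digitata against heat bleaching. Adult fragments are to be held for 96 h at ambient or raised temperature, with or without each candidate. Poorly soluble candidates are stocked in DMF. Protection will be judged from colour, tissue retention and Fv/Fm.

1. Dissolve candidates directly in seawater wherever practical, and assay fresh and aged solutions. DMF itself causes mesenterial filament ejection in one or more clones of this coral, probably beginning under the accepted 100 µL/L.

2. For the remaining candidates, choose one low DMF dose. Ejection increases with dose, and no safe level has been identified.

3. Pilot it at ambient temperature with six individually housed fragments, alongside six in seawater, renewing at 48 h. Untreated corals occasionally eject too, so you need that baseline.

4. At 96 h, code the vessels and record ejection as yes or no under a stereomicroscope. Our screening readouts cannot substitute, since they detect no DMF effect in that time even at 1,500 µL/L.

5. Keep the dose if it adds no ejection. Repeat with more fragments if counts differ by one or two, which could be chance. If DMF adds clearly more, remove it or repeat at about 6 µL/L or less.

6. Small pilots can miss weak responses, so run seawater and solvent controls at both temperatures, and score ejection beside the bleaching readouts in every screen.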